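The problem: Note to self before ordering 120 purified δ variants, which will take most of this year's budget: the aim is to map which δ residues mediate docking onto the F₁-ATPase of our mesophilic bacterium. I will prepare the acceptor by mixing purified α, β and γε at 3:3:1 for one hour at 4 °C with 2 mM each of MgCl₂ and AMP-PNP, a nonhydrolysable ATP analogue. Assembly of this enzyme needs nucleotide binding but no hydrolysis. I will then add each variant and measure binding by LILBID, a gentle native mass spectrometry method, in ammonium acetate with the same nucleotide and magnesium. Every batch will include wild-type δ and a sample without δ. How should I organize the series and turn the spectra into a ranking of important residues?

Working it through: Your ranking would come from the signal for δ-bound F₁ divided by the signals for bound and unbound F₁ together. For that ratio to report docking, the subunits must form a complete acceptor, that acceptor must be able to receive δ, and the complex must survive laser desorption.

Differences in detection between variants are a minor worry, since substitutions barely change so large a complex. The mass added by δ should be resolvable, and your sample without δ locates the unbound peak. Nucleotide loss during measurement is also unlikely, because you keep it in the buffer.

The acceptor itself is harder to vouch for. That assembly needs no hydrolysis tells you the subunits associate, but does not establish that a head made with AMP-PNP has the same conformation or stability as one made with ATP. From general knowledge of this enzyme, δ docks on the amino-terminal crown of the α subunits, and isolated mesophilic F₁ is often prone to dissociation in the cold. Your preparation could therefore assemble yet dock δ poorly, or fall apart during desorption. You would then see little binding for any variant, or rank survival in the instrument. Wild-type δ in each batch would expose a failure only after the money was spent. I cannot say this will happen, but it is credible enough to settle first.

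Titrate wild-type δ against your planned acceptor and against one assembled with ATP, at the gentlest usable laser setting. Look for intact α₃β₃γε that gains one δ in a saturable way. Keep AMP-PNP if it performs comparably, and use ATP if only that works. If neither works, assembly temperature is the next suspect.

Once this succeeds, run the variants in randomized, replicated batches at a δ concentration giving about half occupancy with wild type, since saturation hides weakened binding. Rank them by bound fraction relative to that batch's wild type. Confirm that the weakest binders are folded before calling their residues contacts.

For now, hold the order for 120 variants until wild-type δ gives a reproducible binding curve on the acceptor you will actually use.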